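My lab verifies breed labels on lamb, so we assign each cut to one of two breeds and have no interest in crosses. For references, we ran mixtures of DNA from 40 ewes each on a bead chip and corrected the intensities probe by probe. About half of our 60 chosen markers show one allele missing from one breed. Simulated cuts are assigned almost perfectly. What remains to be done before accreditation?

Those missing alleles were scored in mixtures, where rare ones may escape detection. Together with noise, that can inflate Fst and assignment success, even in fresh mixtures. Genotype one breed's contributors separately and see how much panel Fst against the other breed falls. Then reset zeros to 0.025 and ones to 0.975. For each pooled frequency f, sample Beta(kf, k(1 − f)) until a value lands nearer the other breed. Resimulate, decreasing k from 200 until Fst falls at least as much. This safeguard is lightly tested, so also assign cuts of known breed.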